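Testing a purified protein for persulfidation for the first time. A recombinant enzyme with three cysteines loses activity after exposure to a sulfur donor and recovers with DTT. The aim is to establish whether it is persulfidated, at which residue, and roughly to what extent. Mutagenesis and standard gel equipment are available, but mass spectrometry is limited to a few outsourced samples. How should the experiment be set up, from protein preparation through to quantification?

I would use a PEG-maleimide gel shift on the wild type and three single Cys-to-Ser mutants, saving mass spectrometry for confirmation. Thiols and persulfides both take the label, but DTT removes it only from persulfides.

1. Reduce the protein with 5 mM DTT for 30 minutes. Desalt thoroughly into degassed 50 mM HEPES, 150 mM NaCl and 1 mM EDTA at pH 7.0.
2. Treat 20 µM protein with your donor under the inactivating conditions, or start with 200 µM fresh polysulfide for 20 minutes at room temperature. Include an untreated sample and one treated with donor and then DTT.
3. Desalt, keep aliquots for activity and an unlabeled lane, and immediately label the rest with 2 mM fresh 5 kDa PEG-maleimide in 1% SDS for 30 minutes.
4. Split each labeled sample, give half 50 mM DTT for 20 minutes, and run about 2 µg per lane in nonreducing buffer without boiling. Leave a gap between the sets because DTT diffuses.
5. Check that untreated protein takes three PEGs, counting ladder steps because PEG migrates anomalously. A step lost with DTT supports a persulfide, whereas failure to label suggests a bridge or other oxidation. If the unlabeled lane shows a donor-induced dimer that disappears on labeling, the reversible step may instead come from a cleaved sulfur bridge, so report it only as sulfur incorporation.
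6. Repeat with the mutants, each with its own unlabeled lane, looking for loss of the reversible step. Assay their activity too, since an active, donor-resistant mutant links the site to inhibition.
7. Multiply each band's fraction of its lane by its PEG count and sum. The drop with DTT estimates persulfides per subunit. Use three independent treatments.

Send untreated and treated wild type, alkylated with iodoacetamide, for peptide mapping. Tell the facility to omit reduction and search for an extra 32 Da on alkylated cysteines. Some sulfur is lost during processing, so rely on this for location rather than extent.

If treatment blocks labeling, intact mass is the better purchase because it distinguishes disulfides from trisulfides. If the ladder is unreadable, cold cyanolysis measures bound sulfur, though it needs much more protein.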